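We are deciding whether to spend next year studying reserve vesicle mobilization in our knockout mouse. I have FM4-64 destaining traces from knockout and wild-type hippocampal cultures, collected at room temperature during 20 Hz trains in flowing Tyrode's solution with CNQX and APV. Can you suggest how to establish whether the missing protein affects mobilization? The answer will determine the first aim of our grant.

Before choosing that aim, establish that dye loss tracks fusion in both genotypes. Flowing Tyrode's solution does not ensure that FM4-64 leaves a vesicle before retrieval. A knockout that merely retrieves membrane sooner could retain more dye and appear to mobilize vesicles slowly.

Collect new traces with about 1 mM Captisol or Advasep-7. These cyclodextrins capture exposed dye, so supply one during the wash and continuously through baseline and stimulation, together with your blockers. In each genotype, also run FM2-10 with the scavenger. It detaches much more readily, so if it destains faster, improve clearance before comparing the mice. Not all groups find the same behavior, which makes this control essential.

End each run with 100 seconds at 20 Hz, subtract the residual fluorescence, and normalize to baseline. For each 20-second window, divide the rate of loss by the starting fluorescence. Because the readily releasable pool empties within seconds, these values mainly reflect reserve recruitment. Base your decision on them, and do not pool them with the older traces.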